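If you build biosensors, you naturally assume that a compound giving no signal alone can be ignored. Take a bacterium that glows when it turns benzoate into muconate. Quinate can't become muconate, and alone it gives no signal. Yet add a little with benzoate and the glow increases, possibly through regulatory crosstalk.

Now take sheets of colon cells. With air above them, a standard membrane seems perfectly adequate. Remove that oxygen and add bacteria, and they fall apart, while sheets on collagen film over large pores survive, for reasons still unproven. Both quinate and the better support look irrelevant until a second circumstance makes them count.

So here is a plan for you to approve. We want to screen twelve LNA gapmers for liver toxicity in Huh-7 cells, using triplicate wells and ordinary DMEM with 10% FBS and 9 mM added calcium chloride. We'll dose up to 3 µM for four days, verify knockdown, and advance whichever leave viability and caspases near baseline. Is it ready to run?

Notice that we'd be calling something harmless after testing it with no other challenge present. The gapmer is our quinate, and ordinary DMEM is our culture in air. What's missing is a need for mitochondria. That medium contains glucose, so these cells make much of their ATP by glycolysis. Since gapmer toxicity probably involves mitochondrial injury, we could advance an oligo that damages mouse liver, however good the knockdown.

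With the colon sheets, the aim was to withstand the challenge. Here we want damage to show, and we get there by changing the sugar. A toxic gapmer that acts weakly in glucose can produce clear death and caspase activation in galactose. So dose for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added calcium chloride, and normalise to oligo-free cells in that medium. The gapmer evidence is narrow, so include known toxic and tolerated oligos. Advance nothing unless those separate and your untreated cells stay healthy.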